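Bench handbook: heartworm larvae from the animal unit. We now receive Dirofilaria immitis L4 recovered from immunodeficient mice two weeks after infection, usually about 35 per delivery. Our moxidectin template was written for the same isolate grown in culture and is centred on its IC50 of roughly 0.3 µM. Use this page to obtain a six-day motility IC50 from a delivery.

1. Raise the top concentration to 300–1,000 times the cultured IC50, aiming for at least 100 µM if solubility allows. Expect mouse-reared larvae to need tens of micromolar, so the old template could leave all of them moving. The probable reason is that culture produces stunted larvae with deteriorating cuticle and gut, which succumb easily despite looking lively.

2. Allocate larvae to vehicle and to 0.3, 3, 10, 30, 60 and 100 µM. This spends most of the delivery near the expected response while retaining one link to the old template. Add 200–300 µM only if it remains dissolved.

3. Before delivery day, prepare the highest doses in complete medium and inspect them for precipitate. Moxidectin dissolves poorly, so drop any that precipitate and record concentrations as nominal.

4. Give the vehicle control the highest solvent level on the plate. Otherwise, solvent injury could pass for drug action.

5. Include cultured larvae matched for age, isolate and medium, and record length and moulting in both groups. Movement alone cannot show normal development. Expect cultured larvae to be about half as long, often with incomplete moults.

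6. On day six, fit percentage immotile = bottom + (top − bottom) × C/(IC50 + C), where C is concentration. Confirm that observations lie on both sides of 50%, because software can return a value regardless. If they never reach 50%, report the IC50 as above the highest usable dose. If there is no upper plateau, label it approximate.

7. Do not treat a high value as proof of resistance or treatment failure. Moxidectin can reduce larval numbers in animals despite weak paralysis in a dish.

8. Confirm culture hits on host-reared larvae before selecting candidates. The expected shift rests on little evidence, so measure it afresh for each drug, species, stage or endpoint.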